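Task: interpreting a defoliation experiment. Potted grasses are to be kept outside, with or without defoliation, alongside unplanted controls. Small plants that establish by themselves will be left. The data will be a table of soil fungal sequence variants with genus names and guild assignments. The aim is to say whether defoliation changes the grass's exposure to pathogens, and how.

**Symptom:** The summed pathogen share differs between treatments.

**Possible cause:** One taxon supplies most of the difference. The guild label does not say which plant it attacks, so the total can move without any change in pressure on the grass. This dependence on one taxon is known for one grass and soil, so check yours.

**Diagnosis:** Rank the guild's variants by abundance. Test genera with negative binomial models and false discovery rate correction. Remove the dominant responder, refit share and diversity, and report both versions. Judge by how far the effect sizes move, as well as by P values. Confirm the leading identifications and read up on their hosts, counting generalists as plausible grass pathogens.

**False reassurance:** A fungus missing from unplanted controls need not live on the grass. Those pots can also differ in moisture, shade and volunteer plants.

**Action:** If the effect holds among plausible grass pathogens, test mechanisms involving the grass. If it fades, report mostly one taxon's response, which still matters if that taxon is a known pathogen of your grass. If its host is uncertain or reportedly another plant, try examining grass and volunteers separately for infection before claiming or denying changed pressure.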